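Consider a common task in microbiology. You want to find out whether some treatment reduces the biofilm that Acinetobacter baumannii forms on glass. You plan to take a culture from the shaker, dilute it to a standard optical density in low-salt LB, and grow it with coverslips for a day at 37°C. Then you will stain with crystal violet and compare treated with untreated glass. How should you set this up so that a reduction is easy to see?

The most useful change comes a day before the coverslips go in: grow the starter without shaking. We tend to assume that two cultures diluted to the same optical density are interchangeable. In this assay they are not. A. baumannii from a static starter forms much more biofilm on glass at 24 hours than it does from a shaken starter, even when the densities match. Your untreated signal is all the room you have for seeing a reduction, so you want it to be large.

First, inoculate LB and leave it standing at 37°C for 24 hours. We do not know why this works, so hold the details steady, including the medium, the vessel, the volume, the age of the culture and how you mix it for sampling.

Second, prepare low-salt LB from 1% tryptone, 0.5% yeast extract and 0.5% NaCl. Measure the starter's OD600 and dilute it straight into this medium to 0.05. To find the starter volume, multiply the final volume by 0.05 and divide by the measured OD600. For 60 mL from a starter reading 1.5, that comes to 2 mL.

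Third, dispense 3 mL per well into a 12-well plate, with an 18 × 18 mm glass coverslip held vertically in each well. Set up treated wells, untreated wells and cell-free blanks, and incubate them at 37°C for 24 hours.

Fourth, dry the coverslips and give them 20 minutes in 0.04% crystal violet. Wash them several times in distilled water, dissolve the bound dye in 33% acetic acid, and measure the absorbance at 600 nm. Subtract the blank.

Finally, think about what you compare with what. If your control came from a standing culture and your treated sample from a shaken one, a useless treatment could look excellent. So start every group from a static culture, and judge each treatment against the untreated glass grown beside it.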